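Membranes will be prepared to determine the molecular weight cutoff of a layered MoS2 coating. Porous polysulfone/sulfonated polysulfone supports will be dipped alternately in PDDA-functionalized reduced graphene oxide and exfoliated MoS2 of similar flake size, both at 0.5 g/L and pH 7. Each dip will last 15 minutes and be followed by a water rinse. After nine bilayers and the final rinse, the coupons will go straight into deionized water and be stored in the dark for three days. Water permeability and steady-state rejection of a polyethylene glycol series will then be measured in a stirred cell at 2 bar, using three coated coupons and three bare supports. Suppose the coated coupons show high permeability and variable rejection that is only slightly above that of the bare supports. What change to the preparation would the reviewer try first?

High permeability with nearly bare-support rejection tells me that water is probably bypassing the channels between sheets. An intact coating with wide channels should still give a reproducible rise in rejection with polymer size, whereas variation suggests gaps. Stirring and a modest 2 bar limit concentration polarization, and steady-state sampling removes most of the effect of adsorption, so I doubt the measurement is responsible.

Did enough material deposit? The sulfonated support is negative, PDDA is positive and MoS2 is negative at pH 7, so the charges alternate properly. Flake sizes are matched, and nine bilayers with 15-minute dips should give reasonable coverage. Depositing a film does not guarantee that it stays attached, however, and these coupons go straight from the last rinse into three days under water. The charges alone would not tell me whether it holds. It has been observed experimentally that never-dried coatings on this support can partly peel off and float away as a thin brown film. Irregular bare patches would give high flow and rejection that varies between coupons while staying close to that of the support.

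Brief drying can prevent this, possibly by bringing film and support into closer contact, although the evidence for better adhesion is only visual. It must stop short of dehydrating the support, which would lose its permeability. With graphene sheets spacing the MoS2, a short treatment should cost only a modest share of the flow.

My first change would be to dry the coupons at 60 °C for 10 minutes after the final rinse, and only then put them in storage water. I would treat the bare supports identically, so that pore shrinkage is not credited to the coating. I would also soak one undried coupon alongside and look for floating film or bare patches before measuring the cutoff.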